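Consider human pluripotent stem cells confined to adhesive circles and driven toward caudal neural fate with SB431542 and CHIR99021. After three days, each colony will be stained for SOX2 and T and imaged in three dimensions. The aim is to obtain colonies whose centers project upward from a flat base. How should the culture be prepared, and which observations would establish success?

Each colony yields two outcomes, an arrangement of cell fates and a shape.

Begin with shape. Assume that lifting the center takes a suitable combination of traction at the edge and tension in the middle, and that crowding upsets it. This step is a likely explanation, though unproven. It predicts that growing perfect, filled discs will work against protrusion.

That consequence holds whatever the cause. Aggregate-seeded H9 cells on 350-µm islands mostly form domes when induced at confluence, and mostly protrude when induced before it.

Now take fate. Domes usually retain central SOX2 and peripheral T. Because both shapes give that signal, the signal cannot distinguish them. Shape needs its own measurement, a confocal side view showing either a local rise on a flat base or an arch spanning the colony.

The procedure follows, with a coverage check for any other line or seeding method. Use 350-µm circles, induce while matrix is still exposed, take half coverage or more as a workable start, and classify profiles independently of the stain.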